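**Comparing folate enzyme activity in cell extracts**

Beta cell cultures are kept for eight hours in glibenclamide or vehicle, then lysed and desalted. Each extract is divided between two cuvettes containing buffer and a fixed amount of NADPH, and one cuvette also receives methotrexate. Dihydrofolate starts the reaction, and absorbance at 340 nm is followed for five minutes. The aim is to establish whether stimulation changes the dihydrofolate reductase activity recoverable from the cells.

The usual subtraction of inhibited from uninhibited rates is correct here. Methotrexate scheduling becomes a concern when living cells receive it throughout prolonged stress. It may then suppress NAD kinase and the expansion of the NADP+ pool, masking folate dependence in a sensor recording. In that setting, it is added only for the final hour and the recovery plateau is examined.

These cells completed their treatment before meeting the inhibitor, and the experimenter supplies the cofactor. Methotrexate cannot have altered their adaptation, so it can remain present throughout the assay.

Measure the initial linear fall in absorbance in each cuvette. Subtract the rate with saturating methotrexate from the rate without it to remove background NADPH oxidation. Divide by the path length and the combined absorption coefficient for this reaction, about 12.3 per millimolar per centimetre. Multiply by assay volume and normalise to protein. Confirm that doubling the extract doubles the rate, then compare independent cultures. The result describes enzyme capacity in the extract and does not establish folate-dependent NADPH supply in intact cells.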